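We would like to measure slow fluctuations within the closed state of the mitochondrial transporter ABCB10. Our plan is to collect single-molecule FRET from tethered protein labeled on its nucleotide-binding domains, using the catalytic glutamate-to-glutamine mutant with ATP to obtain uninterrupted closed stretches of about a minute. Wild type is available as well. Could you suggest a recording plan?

These traces arise as individual molecules join their domains, wait, separate them and join them again. When rejoining is quick, the signal looks mostly closed even without trapping. Tethered bovine MRP1 in detergent at room temperature behaves this way, and its closures average about 30 seconds in both wild type and your type of mutant.

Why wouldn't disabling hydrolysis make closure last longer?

Wild-type MRP1 spends most of its closed period with hydrolysis already over, awaiting separation. Why the mutant matches it is unresolved. It may open without hydrolysis at a coincidentally similar rate, or tethering or undetected brief openings may conceal a difference.

The mutation does trap TmrAB, so test ABCB10 directly. Film the mutant and untrapped wild type, and include vanadate-treated wild type as another candidate that might or might not hold. Maintain the ligands, and use dimmer light with longer exposures to span several untrapped closures. Compare closed occupancy and dwell times after correcting for bleaching.

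Study fluctuations in a candidate only if it is mostly closed, clearly outlasts untrapped protein and provides your uninterrupted minute.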